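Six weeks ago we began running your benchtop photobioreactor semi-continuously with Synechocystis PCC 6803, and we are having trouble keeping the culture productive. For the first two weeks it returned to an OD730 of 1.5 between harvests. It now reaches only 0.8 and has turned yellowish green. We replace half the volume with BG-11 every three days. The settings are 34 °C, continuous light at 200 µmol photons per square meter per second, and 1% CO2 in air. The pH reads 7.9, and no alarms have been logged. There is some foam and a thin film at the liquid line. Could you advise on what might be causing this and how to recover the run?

The likeliest cause is nutrient limitation, since yellowing usually reflects pigment loss from a shortage of nitrogen, sulfur, phosphate or iron. Correctly made BG-11 should easily support your schedule, so I would check these in order:

1. The medium may be faulty, especially if a stock changed around week two. Remake it with 1.5 g/L sodium nitrate, adding sterile phosphate and fresh iron stock after autoclaving.
2. Light stress may be compounding the decline, because each harvest now leaves a thinner culture. Reduce the light to 50 to 80 µmol photons per square meter per second until it greens.
3. Contamination is possible, although stressed cells also produce foam and film. Look for bacteria and grazers under the microscope, and incubate a sample on LB agar in the dark.
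4. A drifting sensor would not trigger an alarm. Verify pH, temperature and gas flow independently, and recalibrate as needed.

To distinguish these, inoculate washed cells into flasks of current and newly made medium under low light. Greening within three or four days only in new medium implicates your stocks, while recovery in both points to reactor conditions.

After replacing the medium, pause harvesting until OD730 approaches 1.5, then raise the light gradually. If contamination is heavy or nothing improves within a week, clean and sterilize the vessel and restart from a clean stock.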